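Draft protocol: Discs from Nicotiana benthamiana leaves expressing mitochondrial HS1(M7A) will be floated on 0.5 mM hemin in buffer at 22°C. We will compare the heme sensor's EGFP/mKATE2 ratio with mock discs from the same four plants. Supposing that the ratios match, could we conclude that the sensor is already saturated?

Comments: This inference assumes that an externally applied compound reaches an enclosed target. Blocked access also produces no response. An active antibiotic can seem useless against bacteria inside implanted tubing, probably because tissue plugs keep it out. Here the leaf's outer layers may exclude hemin, making an available sensor look full.

Hemin bathing can fail even in the cytosol, probably from poor uptake. Results elsewhere are mixed, so check by manipulating the plant's own synthesis:

1. Alongside hemin, give 0, 0.5, 1 and 2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, for 24 hours in darkness. A falling ratio rules out saturation.
2. Lower heme with 125–500 µM gabaculine for 24 hours, expecting a rise over mock.
3. Require a cytosolic response to hemin before interpreting its effect on mitochondria.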